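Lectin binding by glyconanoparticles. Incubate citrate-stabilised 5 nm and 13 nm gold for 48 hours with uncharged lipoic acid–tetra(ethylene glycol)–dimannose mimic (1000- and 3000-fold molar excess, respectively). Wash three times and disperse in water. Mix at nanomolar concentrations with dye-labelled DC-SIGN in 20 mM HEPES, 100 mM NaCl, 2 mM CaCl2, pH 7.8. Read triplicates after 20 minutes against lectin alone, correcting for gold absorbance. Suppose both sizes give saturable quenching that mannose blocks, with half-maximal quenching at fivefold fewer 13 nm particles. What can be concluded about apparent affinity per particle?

The obvious reading is that the 13 nm particles have about fivefold higher apparent affinity per particle, since a fifth as many produce half-maximal quenching.

This would be misleading if the signal came from something other than sugar binding. Larger gold particles absorb much more light, but that has been corrected for, and mannose would not prevent a purely optical loss. Blocking by mannose also argues against nonspecific adsorption. The two sizes may quench bound dye with different efficiencies, but each midpoint is measured against its own plateau, which largely removes that difference.

The unequal ligand excess might also seem to spoil the comparison, because the larger particles have nearly seven times the surface but receive only three times the ligand. Their areas are roughly 80 and 530 nm², so the supply is about 13 and 6 ligands per nm². A lipoic acid layer holds only a few per nm², so both receive enough for a dense coat, and washing removes the surplus. That neutral, hydrated coat should also keep them dispersed in this salt and calcium for 20 minutes.

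The straightforward reading therefore holds. Both conjugates bind DC-SIGN specifically through its sugar-binding sites, and the 13 nm particles show about fivefold higher apparent affinity per particle under these conditions. This quantity includes the benefit of carrying more sugars and having room for more lectins, so it describes the potency of the whole particle and does not imply that each sugar contact is stronger. Report the two half-maximal particle concentrations together with the lectin concentration used.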